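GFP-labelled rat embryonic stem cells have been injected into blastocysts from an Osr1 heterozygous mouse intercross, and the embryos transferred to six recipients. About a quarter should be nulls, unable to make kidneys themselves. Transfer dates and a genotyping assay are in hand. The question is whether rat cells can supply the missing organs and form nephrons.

Each embryo acquires a different share of rat cells, which governs both rescue and survival. Kidney formation needs roughly 30–40% in the tail, yet such embryos apparently cannot survive beyond E14.5. It follows that late sampling removes the successes, so collect at E13.5.

Because weak chimeras cannot test rescue, measure tail GFP percentage by flow cytometry and plot kidney number against it for each genotype. This also checks the threshold, which rests on few embryos. Since development must then continue outside the host, culture kidneys on filters for five to seven days before staining for nephrons.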